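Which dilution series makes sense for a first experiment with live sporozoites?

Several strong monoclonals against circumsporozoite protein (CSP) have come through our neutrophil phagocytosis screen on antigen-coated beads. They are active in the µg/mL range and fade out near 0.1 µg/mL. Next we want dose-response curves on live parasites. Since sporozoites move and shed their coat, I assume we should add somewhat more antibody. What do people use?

Phagocytosis curves come from antibody accumulating on a surface and clustering Fc receptors, so each kind of target has its own curve. Native CSP may do this better than protein coupled to beads, and washing beads may remove some antibody. Whatever the cause, strong monoclonals can work on sporozoites at doses around a hundredfold below a clearly active bead dose. Adding more risks missing the slope and killing parasites outright.

Make your bead floor the top of the series, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL plus a zero. Opsonize roughly 10,000 fluorescent sporozoites per well for 25 minutes at 37°C, add neutrophils one to one, spin, and allow 25 minutes more. Hold volume and parasite count steady because depletion matters, and use one parasite source.

Treat this as a provisional range, since live midpoints are not established. Move down if everything is high, or up if the curve is still rising, then fill in around the midpoint. Spend spare parasites on anti-IgG staining, an Fc-silent control and neutrophil-free viability at the highest dose.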